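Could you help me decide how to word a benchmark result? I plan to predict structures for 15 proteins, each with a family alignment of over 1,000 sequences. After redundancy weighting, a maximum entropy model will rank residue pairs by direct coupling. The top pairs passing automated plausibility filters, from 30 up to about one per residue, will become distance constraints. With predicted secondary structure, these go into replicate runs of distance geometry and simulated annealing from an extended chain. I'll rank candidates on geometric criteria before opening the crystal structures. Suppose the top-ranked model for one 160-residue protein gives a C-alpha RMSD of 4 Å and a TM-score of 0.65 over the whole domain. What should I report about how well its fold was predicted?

Consider what the simulated chain experiences. It starts extended, is drawn into a compact shape by the distance constraints, and then rearranges during heating and cooling while its predicted helices and strands are held in form. It cannot tell a true contact from a false one. A false pair, perhaps reflecting a contact between subunits, pulls on it just as a real pair does.

To impose the wrong fold, such pulls would have to overcome the mutually consistent true contacts and rearrange much of the domain. That can happen in individual runs, but the selected chain is measured in its final, cooled state, against a crystal structure that played no part in its selection. A wrong fold would usually score roughly 0.2 to 0.4. A TM-score of 0.65 is comfortably above the conventional same-fold threshold of 0.5, so any false contacts did not dominate here, although they may have displaced loops or distorted packing.

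The chain could also have settled into a mirror-like arrangement that satisfies similar distances. That would superimpose poorly, however, and is incompatible with 4 Å over all 160 residues.

The fold can therefore be reported as correctly predicted, at moderate accuracy. Suitable wording would be: "For this 160-residue protein, the top-ranked model, selected blind to the crystal structure, recovered the overall fold, with a C-alpha RMSD of 4 Å and a TM-score of 0.65 over the whole domain." This does not establish accurate side chains or atomic detail, and the other 14 proteins should be reported on their own scores.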